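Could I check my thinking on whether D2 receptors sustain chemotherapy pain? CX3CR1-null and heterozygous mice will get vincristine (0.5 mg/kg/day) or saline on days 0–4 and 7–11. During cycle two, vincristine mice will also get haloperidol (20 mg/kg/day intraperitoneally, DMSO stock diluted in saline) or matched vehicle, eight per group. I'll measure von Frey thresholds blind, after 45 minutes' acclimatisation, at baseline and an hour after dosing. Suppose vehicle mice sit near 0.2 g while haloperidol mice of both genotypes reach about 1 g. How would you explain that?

My first thought is about what a von Frey threshold requires: the mouse has to feel the filament and then move its paw. Haloperidol could raise the threshold by impairing that movement, so I need to know how near this dose is to one that affects motor function. Mice become cataleptic at roughly 1 mg/kg, where striatal D2 receptors are already largely occupied. At 20 mg/kg, an hour after injection, I would expect profound catalepsy and sedation. That could easily account for the whole shift from 0.2 to 1 g, and although 1 g looks like a normal baseline, a hypersensitive mouse that is slow to move could give the same value.

Would the design reveal this? Matched vehicle covers the DMSO, but only vincristine mice get haloperidol, so I can't see whether it also raises thresholds in animals without neuropathy. The agreement between genotypes doesn't help either, because motor suppression should occur with or without CX3CR1.

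I also wonder whether any real analgesia could be assigned to D2. At this dose I would expect substantial action at alpha-1 adrenergic, 5-HT2 and sigma-1 receptors, and sigma-1 blockade can itself reduce neuropathic hypersensitivity.

So I would explain the result most probably as haloperidol suppressing paw withdrawal. It wouldn't establish that D2 receptors sustain the pain, or that they act independently of CX3CR1. I would run a much lower dose range, roughly 0.03 to 0.3 mg/kg, include saline mice given haloperidol, and do bar and rotarod tests at the same interval after dosing. If thresholds recovered at a dose that spared movement and normal touch responses, I would then confirm the receptor with a more selective antagonist such as L-741,626.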